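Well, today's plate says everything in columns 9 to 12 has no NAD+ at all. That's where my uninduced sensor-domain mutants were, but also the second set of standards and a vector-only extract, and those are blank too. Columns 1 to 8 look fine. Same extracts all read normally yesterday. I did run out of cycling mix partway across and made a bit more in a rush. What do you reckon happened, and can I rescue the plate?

The second batch of cycling mix is almost certainly at fault. Your standards and vector-only extract went blank too, and everything read normally yesterday, so this says nothing about your mutants. Most likely the enzyme, its substrate or the electron mediator was left out. A wrong buffer or stock comes next, then wells that never received mix or weren't read properly.

The plate may well be rescuable, because NAD+ should still be there if cycling never started.

- Check that columns 9 to 12 have the right volume and were included in the read. If they've developed colour like the others, just correct the settings and reread.
- Otherwise, make fresh mix, ticking off each component. In spare wells, test a high standard with the fresh mix and any leftover rushed batch. Ten minutes should tell you. If both fail, replace whichever stock you opened for the second batch, starting with the enzyme.
- Add working mix to one failed high-standard well. If it develops, add the same volume to all the remaining failed wells, as space allows, and read kinetically straight away.
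- Calculate those samples from their slopes, using only the standards in columns 9 to 12 that were restarted with them. They've had the same wait and dilution, whereas the first set hasn't.

I'd trust the rescue if that curve is linear and the vector-only extract comes out close to yesterday's value. If the test well stays blank, or the curve is poor, rerun those extracts on a new plate with fresh standards, including two from columns 1 to 8 to link the runs. Keep the extracts on ice meanwhile. Columns 1 to 8 are usable against their own standards, provided they all got the first batch.

For final figures I'd repeat the rescued samples anyway. Make one mix with 20% extra, keep it out of the light, and scatter the genotypes across the plate so that a dispensing problem can't pass for a phenotype.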